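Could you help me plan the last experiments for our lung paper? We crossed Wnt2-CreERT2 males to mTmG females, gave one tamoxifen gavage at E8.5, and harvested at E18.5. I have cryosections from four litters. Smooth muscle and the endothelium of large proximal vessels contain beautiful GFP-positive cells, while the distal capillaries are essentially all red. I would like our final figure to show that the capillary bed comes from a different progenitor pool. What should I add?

Your sections show only descendants of progenitors that recombined mTmG during one short pulse. With this driver, those can be a small minority, however bright they look. The dimmer R26R-EYFP can label upward of ten times as many cells, and E8.5 Wnt2-positive progenitors do produce capillary endothelium. I would set that figure aside and proceed as follows.

1. Repeat the trace with EYFP, which matters most. Mate driver heterozygotes to EYFP/mTmG females to obtain siblings with either reporter under identical dosing.
2. Measure the recombined percentage of live lung cells by flow. Calculate the EYFP-to-mTmG ratio separately in several litters, since its size is variable and not well established.
3. Stain thick sections with anti-GFP and search by confocal for labeled endomucin-positive, VWF-negative clusters. For each reporter, divide labeled capillary cells by all labeled cells.
4. Confirm endothelial identity with ERG, check Wnt2 expression at induction, and include tamoxifen-free embryos.

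Present the labeled percentage of the capillary bed as a minimum contribution. Other sources remain possible, but red capillaries do not demonstrate them.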